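How can a growing culture give a flat optical density? According to my reading, bacteria can make wood hydrolysate paler, probably by breaking down coloured components, while their own turbidity rises. Sterile medium misses this change. What I take from it is that an instrument reports background and target together, and either can move.

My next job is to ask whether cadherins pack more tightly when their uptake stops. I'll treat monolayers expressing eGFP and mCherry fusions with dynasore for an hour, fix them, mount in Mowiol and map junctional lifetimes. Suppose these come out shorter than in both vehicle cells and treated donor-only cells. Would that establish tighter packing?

I'm assuming that treatment alters only my target, yet any light it brings will be booked to the target too. Donor decay is my turbidity and dynasore my medium colour, except that this background is added, and could invent packing.

Dynasore has a broad fluorescence that can persist despite fixation, permeabilisation, borohydride and rinses, pervading the mountant and making eGFP's 2.0 ns look like 0.7 ns. Each culture can supply its own supernatant blank, but my reference is different cells. If their donors are brighter, they will suffer less contamination, leaving a false difference.

So that result alone would establish nothing. I'll begin with mounted cell-free, untransfected and donor-only samples, with and without drug, and move to knockdown if the predicted bias approaches my effect. I'll believe in increased FRET only if acceptor anisotropy drops as well.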